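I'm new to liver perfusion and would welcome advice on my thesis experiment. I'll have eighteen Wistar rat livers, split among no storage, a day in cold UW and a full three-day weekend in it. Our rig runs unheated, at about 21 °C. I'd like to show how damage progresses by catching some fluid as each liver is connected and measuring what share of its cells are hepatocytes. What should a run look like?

Allow a half day per liver. Fluid caught at connection will make the weekend group look healthier than the one-day group, with roughly an eighth of its hepatocyte share.

Send the opening 100 ml to a separate bottle. Next, recirculate 400 ml of supplemented, oxygenated Williams Medium E for 3 hours at your usual temperature, bringing portal pressure to 5 mmHg over 30 minutes and limiting flow to 25 ml/min. The hepatocyte share of nucleated cells in this pool increases across your three groups in the right order. Plot that, with absolute counts alongside.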